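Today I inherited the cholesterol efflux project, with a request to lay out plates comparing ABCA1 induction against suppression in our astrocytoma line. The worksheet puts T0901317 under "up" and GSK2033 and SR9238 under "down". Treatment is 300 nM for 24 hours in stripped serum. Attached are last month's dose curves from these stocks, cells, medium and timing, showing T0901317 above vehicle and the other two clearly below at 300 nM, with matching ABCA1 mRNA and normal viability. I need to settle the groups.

I will use the groups on the worksheet and set up the plates. T0901317 goes in the induction arm, GSK2033 and SR9238 go in the suppression arm, and vehicle goes on every plate.

I would hesitate if "down" had been copied from a catalogue or inferred from a common scaffold. LXR analogues can favour different coregulators, and a supposed inverse agonist such as BE1218 may partly induce ABCA1. In that position I would need signed responses from our own cells before I could group anything.

Those responses are already attached. They cover the same stocks, line, medium, exposure and working dose that I will use, and the transcripts and viability back them up. Another round of classification would only repeat finished work, and I do not need a recruitment assay to choose these arms.

I will therefore dose at 300 nM for 24 hours, match the solvent across wells, randomise positions and run independent replicates. Each compound will keep its own identifier in the data file, and I will compare its efflux with vehicle as usual.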